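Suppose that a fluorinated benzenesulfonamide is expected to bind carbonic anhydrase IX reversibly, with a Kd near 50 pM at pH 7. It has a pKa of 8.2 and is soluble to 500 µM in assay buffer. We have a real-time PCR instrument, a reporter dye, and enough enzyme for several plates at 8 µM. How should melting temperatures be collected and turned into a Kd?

Precipitation, the familiar hazard with aromatic ligands, is avoidable here because solubility allows some sixty equivalents. The harder problem is extracting an equilibrium constant from a potentially long-lived complex during a brief measurement. Any process slower than the experiment may fail to follow the equilibrium equations.

Those equations predict that Tm rises beyond saturation. For ligands this tight, it can instead stop at 1:1. Slow dissociation is the proposed explanation, though it is untested. A fit to the plateau sees more free ligand achieving no more stabilisation, and returns too large a Kd.

Begin by measuring active enzyme. Space doses closely from 4 to 16 µM, adding a ligand-free well and several higher doses. Fit a continuously rising curve in full. If it flattens near 8 µM, force the ligand-depletion model through the ligand-free Tm and the first saturated point, holding the unfolding parameters and binding enthalpy fixed.

Because this remedy is empirical, repeat at pH 5, where affinity is lower, with unfolding parameters for that pH. Convert each result using

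Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))],

where pKs is 8.2 and pKz is the pKa of the zinc-bound water. Regard the estimate as supported only if the intrinsic constants agree within about twofold.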